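Ingredients that can react will often do so while they await analysis.

Take SpyCatcher and SpyTag, two protein partners that bond permanently. Researchers boil them in detergent to stop the clock, yet leftover partners can apparently keep joining in storage, possibly because one refolds. A gel run later overstates the coupling.

Or take myeloperoxidase, an enzyme that cultured cells secrete into medium where peroxide steadily disables it. Its activity reads low, however carefully the harvest is handled. Catalase, which removes peroxide, has to be present during culture.

Both measurements include changes from an interval when nobody was watching.

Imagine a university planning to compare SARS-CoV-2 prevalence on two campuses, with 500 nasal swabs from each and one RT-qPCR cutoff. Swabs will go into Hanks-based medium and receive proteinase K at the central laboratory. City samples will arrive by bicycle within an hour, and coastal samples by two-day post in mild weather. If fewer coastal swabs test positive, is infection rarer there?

The postal journey is the unwatched interval. As with SpyCatcher, unequal waits could create a difference. As with myeloperoxidase, the target sits beside something that damages it, probably nasal RNases. Faint coastal positives could vanish, so lower prevalence would not be established.

The protection, like catalase, should be there from the outset. Hand out tubes already containing 0.4 mg/mL proteinase K in 1 mL of nuclease-free water. Surprisingly, the enzyme needs no buffer or refrigerator over a two-week shelf life. It appears to keep viral RNA stable for three days at room temperature, although the gain over adding it on arrival is unmeasured. Tubes can also be heated unopened, for half an hour each at 37°C and 75°C. Validate that inactivation, check performance on paired patient swabs, and use these tubes on both campuses.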